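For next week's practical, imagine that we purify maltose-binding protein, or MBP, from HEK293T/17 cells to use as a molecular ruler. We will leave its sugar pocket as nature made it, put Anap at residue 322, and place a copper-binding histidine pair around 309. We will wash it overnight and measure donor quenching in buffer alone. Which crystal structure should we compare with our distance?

You would probably choose the open one, but this protein can read closed and ignore maltose however thorough your washing seems. Choosing wrongly costs you about 4 Å.

So make it move. Compare copper quenching before and after saturating maltose, correcting with protein that lacks the histidine pair. If quenching drops by roughly what a 4 Å lengthening predicts, your starting sample was open. If it sits at the closed distance throughout, use the W340A mutant. Watch that one switch, then assign open without maltose and closed at 10 mM.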